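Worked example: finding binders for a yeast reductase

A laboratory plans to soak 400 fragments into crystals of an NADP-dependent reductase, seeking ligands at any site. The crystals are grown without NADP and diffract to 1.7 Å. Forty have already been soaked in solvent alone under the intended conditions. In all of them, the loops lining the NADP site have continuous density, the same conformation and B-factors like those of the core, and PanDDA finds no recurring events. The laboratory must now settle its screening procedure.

A cofactor-dependent enzyme crystallized without its cofactor calls for one particular check. PanDDA detects ligands as local deviations from the mean density of many crystals. Where loops rely on the cofactor to hold them still, its absence lets them vary, and the resulting false events can overwhelm a screen. Good resolution offers no protection. The usual remedy is to grow the crystals with saturating cofactor.

Here, the solvent-only datasets have already answered the question. The loops are ordered and reproducible without NADP, and the background is clean under the conditions that will be used. The laboratory should therefore screen its existing apo crystals, as follows.

1. Produce the remaining crystals by the same recipe, with no substrate or inhibitor. Consistent growth keeps the new crystals comparable with the controls.
2. Finish the ground-state model against the solvent-only data. Build any partly ordered termini, since protein left out of the model can be mistaken for something bound.
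3. Soak the fragments at the solvent concentration and duration already tested. A fragment concentration of 100 mM is reasonable if the stocks and crystals permit it.
4. Collect and process all datasets uniformly, and run PanDDA with the forty controls included.
5. Examine each event map, and model a fragment only where its shape and contacts make sense. Include the open NADP pocket, while remembering that compounds binding there may also bind other enzymes that use this cofactor.
6. Study any unexplained density next to a convincing ligand before rejecting it. It may show a real protein conformation that the fragment has stabilized.
7. Refine the accepted complexes, and record which weak hits depend chiefly on event maps.

The outcome is a map of binding sites across the enzyme. Whether any of the fragments slows the reaction must be established separately, by measuring activity.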